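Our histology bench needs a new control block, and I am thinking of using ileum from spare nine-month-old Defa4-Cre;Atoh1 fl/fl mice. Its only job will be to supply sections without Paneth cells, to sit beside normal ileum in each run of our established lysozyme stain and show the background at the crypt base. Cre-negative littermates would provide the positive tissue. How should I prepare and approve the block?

The essential step is to confirm that the mutant crypts lack Paneth cells. I will look for their granules on an H&E section and stain the adjacent section for lysozyme, with littermate ileum on the same slide. I will judge the epithelium, since macrophages and neutrophils beneath it can contain lysozyme.

Does the age of the donors matter? Older mice of this cross lose goblet, enteroendocrine and tuft cells throughout the small intestine as well, although the colon is spared. If I were attributing a barrier defect or a change in inflammation to Paneth cells, I would have to count all those lineages in both regions at nine months.

But this block only has to provide crypts without Paneth cells for an established stain. It does that whether the neighboring lineages are present or absent, so extra markers and younger donors would add nothing.

I will fix both tissues identically, embed them side by side, and put the block into service once the littermate crypt bases stain and the mutant ones do not.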